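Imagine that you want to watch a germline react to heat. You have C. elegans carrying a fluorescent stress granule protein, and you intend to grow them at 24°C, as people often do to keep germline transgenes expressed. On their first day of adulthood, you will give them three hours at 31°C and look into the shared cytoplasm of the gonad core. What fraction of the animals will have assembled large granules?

You will get fewer than one in ten. Raise the same strain at 20°C and you will get around nine in ten. Your choice of incubator largely settles the answer days before the shock.

So grow the animals at 20°C from the moment they hatch, and pick a marker you can see there, such as endogenously tagged TIAR-1 or staining for CGH-1. I wouldn't trust a last-minute move from the warm incubator. Heat the adults, hold some siblings at 20°C, and go straight to the microscope, since about four hours of recovery erases the granules. Record large, small or none for each core, with oocytes in their own column.

Have the warm-grown worms simply stopped noticing heat? Probably not. They turn on somatic hsp-16.2 normally, and their oocytes can still form granules, so I favour something particular to the core. I would reconsider if a broad range of other heat responses proved to be blunted in those same animals. For your experiment, set aside the habit of growing reporters warm and put the eggs at 20°C.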